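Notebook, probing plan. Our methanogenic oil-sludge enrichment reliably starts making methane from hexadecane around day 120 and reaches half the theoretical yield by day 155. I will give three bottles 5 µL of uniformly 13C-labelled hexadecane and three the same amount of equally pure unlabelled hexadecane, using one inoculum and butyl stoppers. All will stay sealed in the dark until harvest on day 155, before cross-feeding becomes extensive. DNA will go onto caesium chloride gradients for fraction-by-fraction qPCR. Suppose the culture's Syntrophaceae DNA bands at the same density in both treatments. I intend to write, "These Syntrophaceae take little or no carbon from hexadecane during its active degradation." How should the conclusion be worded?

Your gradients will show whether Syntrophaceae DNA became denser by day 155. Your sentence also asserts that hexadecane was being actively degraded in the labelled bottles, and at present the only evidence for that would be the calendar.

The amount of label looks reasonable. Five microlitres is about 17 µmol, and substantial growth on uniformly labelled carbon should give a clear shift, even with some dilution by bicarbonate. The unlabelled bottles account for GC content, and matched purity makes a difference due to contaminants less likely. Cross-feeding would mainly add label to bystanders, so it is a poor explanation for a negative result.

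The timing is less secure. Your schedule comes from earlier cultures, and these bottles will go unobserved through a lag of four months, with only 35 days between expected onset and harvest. What if the controls kept that schedule and all three labelled bottles fell behind? Syntrophaceae from the inoculum would still amplify and band light, even if they were the main degraders. Replication would not expose this, and the culture's record presumably covers only ordinary hexadecane.

That identifies an untested assumption, without showing it to be wrong. Carbon isotope effects of a few percent give no warning of a long delay. Only experimental evidence indicates that, in methanogenic cultures, uniformly labelled hexadecane can be degraded many weeks later than unlabelled. Why remains unknown, the evidence is limited, and it does not hold for every substrate. Comparing headspace methane between treatments would reveal it here.

I would word the conclusion, "No density shift was detected at day 155, but this is inconclusive because the labelled cultures may not yet have been active." There is a substantial risk that they specifically will run late. Monitor methane in each bottle and harvest at about 100 µmol, half the theoretical yield, allowing extra months for the labelled set before judging assimilation.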